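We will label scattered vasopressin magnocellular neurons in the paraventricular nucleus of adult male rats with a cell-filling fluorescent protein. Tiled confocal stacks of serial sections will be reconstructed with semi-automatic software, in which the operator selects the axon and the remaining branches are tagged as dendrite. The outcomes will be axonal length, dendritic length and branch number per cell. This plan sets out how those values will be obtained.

Assign each process a class only after tracing its entire course, and override the software's default tags. These neurons can send out several axon-like processes from the soma or proximal dendrites, roughly two to four in a well-labeled cell. Selecting a single axon can miss half or more of those origins and add their length to the dendritic total.

1. Stain for vasopressin and vesicular glutamate transporter 2 (vGluT2), and acquire both channels with the cell label. Continue outward through the sections until the label ends.

2. Register neighboring stacks using vessels, ventricles and tracts. Follow every process from its origin with a 100× objective, inspecting the proximal dendrites as closely as the soma.

3. Tag a fiber as a main axon if it curves laterally past the fornix and then runs ventromedially toward the pituitary. Allow two per cell. Tag branches of these fibers as collaterals, which add no independent origins.

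4. Tag a separately arising fiber as an additional axon-like process if it holds its diameter over a long distance, ramifies extensively like thin strings of pearls, or contains vGluT2. Note strong, granular vasopressin staining as support. Such fibers have yet to be shown to be true axons, so retain the name "axon-like" unless separate initial segments are confirmed.

5. Give other short, finely beaded processes an ambiguous tag, distinct from ordinary dendrite.

6. Score a cell as having multiple axon-like processes when at least two separate origins qualify without gaps. Score one qualifying origin as one detected. Leave the number unresolved if none qualifies or continuous tracing fails, and flag any join that the software makes across a gap as inferred.

Export origins, branch points and length for each class, together with the extent of labeling. Present every summary twice, once including the ambiguous processes and once excluding them.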